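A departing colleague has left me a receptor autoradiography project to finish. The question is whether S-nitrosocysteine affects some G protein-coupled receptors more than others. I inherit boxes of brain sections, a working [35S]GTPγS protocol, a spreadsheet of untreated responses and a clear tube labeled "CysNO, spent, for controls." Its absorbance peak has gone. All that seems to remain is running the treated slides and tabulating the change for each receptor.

The label claims more than anyone has measured. A missing peak proves that the S-nitrosothiol has decayed, but I have no evidence that the liquid does nothing. This donor, after standing two days in air and room light, can suppress receptor responses almost completely, including the muscarinic response it boosts when fresh. Dividing by such tiny responses would scramble the very ranking I am after.

My first job is therefore to test the tube. I will put it against untreated and pH-matched vehicle slides, using muscarinic, lysophosphatidic acid and adenosine A1 agonists. Fresh donor largely spares A1, so losing all three would suggest nonspecific interference and rule the tube out. It earns its label only by leaving the assay unchanged. Little is known beyond that one aging condition, so I cannot predict the outcome or assume that a younger tube is safe.

Next comes donor made on the spot. One volume each of 100 mM cysteine, 100 mM sodium nitrite and 150 mM HCl reacts for ten minutes in the dark. I then neutralize with 1.5 volumes of 100 mM NaOH and read the concentration near 335 nm. Slides spend their hour of GDP loading with the donor, under foil, in dithiothreitol-free buffer containing 1 mM EDTA.

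For the spreadsheet, I will subtract each treatment's own basal value from its agonist value, divide by the same difference for untreated slides, and multiply by 100. Sharing a basal value would mistake donor-induced basal binding for receptor activity.

Finally, I need evidence of mechanism that does not depend on the old tube. Fresh-donor effects should vanish with 1 mM dithiothreitol in the labeling step and recur with newly prepared S-nitrosoglutathione. If nitroprusside and 8-bromo-cGMP fail to mimic them, I can argue for S-nitrosylation while acknowledging S-thiolation as an alternative.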